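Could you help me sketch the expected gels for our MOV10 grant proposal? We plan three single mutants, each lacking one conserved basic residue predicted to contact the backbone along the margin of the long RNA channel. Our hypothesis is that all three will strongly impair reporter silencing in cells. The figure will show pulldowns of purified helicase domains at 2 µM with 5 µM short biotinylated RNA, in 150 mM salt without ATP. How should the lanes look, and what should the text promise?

Each mutant loses a single marginal contact out of many, and you will be assaying it at micromolar concentrations. In those circumstances, the UPF1 helicase domain carrying R843C can give a band only a little weaker than wild type, although the mutation has a large effect in cells. MOV10 will plausibly do likewise. Drawing empty mutant lanes would commit you to a result that a perfectly good experiment might not deliver.

1. Draw all three mutant bands close to wild type, and mark the panel as a schematic prediction.
2. Add equal input lanes and a nearly empty RNA-free bead lane for every protein.
3. Schedule a pilot. The picture for R843C varies with the laboratory, so your own conditions have to settle the matter. Run all four proteins together, with and without RNA on the beads, using the proposed buffer, concentrations and washes. Quantify each eluate against its input.
4. State how you will read the outcome. Recovery near wild type and above background means that binding is largely retained in this assay. An intermediate band means reduced recovery. Only a mutant at background can serve as a non-binding control in later aims.
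5. Show reviewers why affinity needs its own experiment. The fraction of protein bound is [S − sqrt(S² − 4PR)] / (2P), where P is total protein, R is total RNA sites and S = P + R + Kd. Assuming one site per RNA, your mixture would be about 99% bound at a Kd of 30 nM and 91% bound at 300 nM, before washing. Those bands would be hard to tell apart.
6. Budget for gel-shift titrations or biolayer interferometry on all four proteins, and word the silencing aim so that it stands even if every mutant binds.

Submit the figure with four strong pulldown bands, and promise Kd measurements as the test of whether the mutations weaken binding.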